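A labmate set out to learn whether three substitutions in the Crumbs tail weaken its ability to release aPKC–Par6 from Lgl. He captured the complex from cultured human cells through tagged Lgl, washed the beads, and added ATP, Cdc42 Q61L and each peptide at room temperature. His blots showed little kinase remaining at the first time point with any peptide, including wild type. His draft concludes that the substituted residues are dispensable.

These blots cannot support that conclusion. In cells, the stalled kinase probably retains ADP from its first phosphorylation, and Cdc42 and Crumbs appear to hasten its departure. Isolated complexes behave as mostly empty, so ATP skips that step. Expect ATP alone to release roughly four-fifths within minutes, even in the cold, making weak peptides look fully active. He should repeat the experiment as follows.

1. Most importantly, preload washed beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and bring them to 16 °C. Loading for 10–15 minutes and leaving the ADP in are starting suggestions to verify.
2. Test ATP alone with and without loading. Loading should strongly suppress release, and wild-type regulators should restore it. If a fast drop remains, load longer or raise ADP.
3. Take time zero. Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately 100 µM ATP. Avoid long, warm regulator preincubations, which dissociate the complex without ATP.
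4. Sample at 2.5, 5, 10 and 15 minutes at 16 °C. Separate beads immediately, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.
5. Normalize kinase-to-bait signal to time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. Compare initial rates, k(1 − P), against ATP alone, using early slopes for slow curves.
6. Include regulators without ATP, and each regulator singly with ATP. AMP-PNP should not replace ATP, because nucleotide-driven release requires phosphorylation.
7. If every variant still matches wild type, lower the peptide concentration, since 100 µM may saturate.

Nucleotide occupancy is inferred from limited kinetic evidence, and ranking variants this way is untested. He should repeat the loading check for each preparation and confirm any ranking independently.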